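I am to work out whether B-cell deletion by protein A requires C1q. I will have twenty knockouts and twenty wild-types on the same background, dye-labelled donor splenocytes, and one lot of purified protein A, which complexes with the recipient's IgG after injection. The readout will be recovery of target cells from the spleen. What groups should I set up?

I would be using one deletion to stand for the loss of one function. But functions lean on common machinery, and if two fail together I will assign all the damage to the one I had in mind. The scaffold protein TKS5 comes to mind: its standard lipid-binding mutant also loses a protein partner, making lipids seem indispensable for a localisation that mostly depends on that partner.

What else could my mice have lost? They supply half of the active complex themselves, and growing up without C1q may have changed their IgG. I can't assume that it has, but if so, I would see weak deletion and wrongly call it complement dependence.

I need to give both genotypes the same IgG and see whether any gap remains. Pairing mice by total IgG would miss subclass differences. I'll use eight groups of five, crossing genotype, protein A or vehicle, and supplement or none. After a pre-bleed for subclasses, supplemented mice get 1 mg of polyclonal human IgG intraperitoneally. Cells follow at 24 hours, challenge four hours later, and harvest 72 hours after that. Only a gap that outlasts supplementation will count in C1q's favour.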